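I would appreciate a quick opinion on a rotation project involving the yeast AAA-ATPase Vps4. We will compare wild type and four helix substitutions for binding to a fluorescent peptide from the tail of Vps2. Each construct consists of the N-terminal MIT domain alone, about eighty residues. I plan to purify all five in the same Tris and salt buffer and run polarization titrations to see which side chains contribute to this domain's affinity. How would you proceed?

I would proceed as you propose, with one purification buffer for all five.

Mutant comparisons need more than that in an enzyme such as full-length yeast Drg1, where including ADP during purification changes which variants appear unable to bind substrate. That protein has nucleotide-binding domains that govern its conformation and assembly. Your constructs contain only the MIT domain, and their partner is a short peptide. Neither has a nucleotide site, so there is nowhere for ADP to stay bound, no fold that depends on it, and no ATPase for it to act on during the titration.

Purify the domains in Tris and salt and determine their concentrations. Hold the labeled peptide at a fixed concentration well below the expected dissociation constant, titrate each domain toward saturation, and fit replicate curves to a single-site binding model. Report each mutant's dissociation constant relative to wild type, and read a higher value as a loss of affinity caused by that substitution.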